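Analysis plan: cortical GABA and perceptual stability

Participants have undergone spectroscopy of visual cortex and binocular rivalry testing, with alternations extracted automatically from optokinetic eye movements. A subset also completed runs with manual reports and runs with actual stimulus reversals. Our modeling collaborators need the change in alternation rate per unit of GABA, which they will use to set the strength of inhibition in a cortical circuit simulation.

Rates will be calibrated before the coefficient is delivered. Automated counts tend to be excessive in slow alternators and deficient in fast ones, despite strong correlation with reports. The raw GABA coefficient would therefore probably be too shallow, and the simulation would inherit that error.

Within the subset, we will fit M = hT + f, relating automated rate M to reference rate T through detection probability h and false alarm rate f. Stimulus reversals will establish whether report noise has lowered the estimate of h. We will not presume that missed events are mainly short percepts.

Provided that detector errors, blinking and signal loss do not vary with GABA, each rate will become (M − f)/h, which divides the GABA coefficient by h. If they do vary, separate calibrations will be needed, because the bias could run in either direction.

Collaborators will receive both coefficients, with intervals from resampling participants through both regressions. As this error model is only provisionally supported, corrected rates must agree with reference rates in withheld runs.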